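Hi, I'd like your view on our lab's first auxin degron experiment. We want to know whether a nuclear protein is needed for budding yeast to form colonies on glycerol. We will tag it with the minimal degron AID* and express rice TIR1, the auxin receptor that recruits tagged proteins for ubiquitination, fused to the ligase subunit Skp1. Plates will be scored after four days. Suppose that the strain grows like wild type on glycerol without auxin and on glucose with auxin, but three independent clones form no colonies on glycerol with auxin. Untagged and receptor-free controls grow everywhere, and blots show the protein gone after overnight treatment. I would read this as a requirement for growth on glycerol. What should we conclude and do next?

I want to see whether anything besides loss of this protein could empty those plates. Auxin is a weak acid and can slow yeast growth, and respiring cells might be more sensitive to it. But the controls grow on glycerol with auxin, so that fails. The Skp1 fusion could compete with native ligase components, yet the complete strain grows normally on glycerol without auxin, which also clears the tag of serious harm. Taking the untagged control to carry the receptor, as it normally would, auxin acting through the fusion alone is excluded too.

Could the clones simply be petites? They would then fail on glycerol without auxin, and they do not. Three independent clones also make a stray mutation unlikely. Depletion might itself cause loss of mitochondrial DNA, but that would be a mechanism for the requirement and would leave the answer standing.

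Timing deserves some arithmetic. A readily visible colony needs about a million cells, or twenty doublings. At three to four hours per doubling on glycerol, four days allows roughly twenty-four to thirty-two. Degron depletion usually takes an hour or so, and even an overnight lag would permit only a few divisions, far too few to see. If auxin faded or the receptor became limiting, I would get unwanted colonies, so neither explains their absence. However, a doubling time of eight hours would give only about four thousand cells, which means I cannot distinguish arrest from severe slowing.

The glucose result is a little softer, since a trace of protein below the blot's detection limit might suffice there. That limits any claim that the protein is wholly dispensable on glucose, but the question concerns glycerol, where depletion plainly has an effect.

None of these alternatives undermines the reading, and I am confident in it. I would conclude that the protein is required for colony formation on glycerol within four days under these conditions, report that with the existing controls, and move on to asking what it does in respiratory growth.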